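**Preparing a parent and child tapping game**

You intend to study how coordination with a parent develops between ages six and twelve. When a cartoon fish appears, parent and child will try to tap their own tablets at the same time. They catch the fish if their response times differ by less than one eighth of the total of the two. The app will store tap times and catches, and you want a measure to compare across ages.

**Action.** Pilot at each age, and read response times (RTs) and raw gaps alongside catches.

**Reason.** Slower responses get a wider margin, so families with slower children are held to a looser standard. In adults, merely racing often wins as well. Catches alone therefore can't show coordination. Labs differ in what they find, and children may behave differently, so count how many of your pairs race and how often they succeed.

**If racing is common and often succeeds.** Try awarding catches when |RT1 − RT2| < (A1 + A2)/8. With RT in seconds, A is (exp(RT) − 1)/2.5 below 1.6 s and RT otherwise. Provide 5 s of planning and a 6 s timeout, and penalize premature or absent taps. Explain that hurrying makes the fish harder to catch, without revealing the calculation. This has been used with men in dual fMRI and its benefit is unconfirmed, so pilot again with families.

**Otherwise.** Keep the original scoring and report how often pairs raced.

**In both cases.** Compare ages on gaps and RTs together, and don't treat slow pairs' extra catches as closer synchrony when their gaps are no smaller.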